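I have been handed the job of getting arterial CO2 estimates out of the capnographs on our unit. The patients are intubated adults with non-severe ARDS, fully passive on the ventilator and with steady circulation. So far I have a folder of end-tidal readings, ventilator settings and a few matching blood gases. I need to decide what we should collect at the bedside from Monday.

My instinct is to treat the arterial-to-end-tidal difference as permanent dead-space dilution, but its average disappears when gas has time to mix and slow units have time to empty. So I should change the breath I sample. In patients who can tolerate it, I will hold end-inspiration for 10 seconds, allow a 4-second expiration and read the end of that first exhalation. It should land 1–2 mm Hg above arterial PCO2, with a standard deviation around 3. Support for this is thin, so I will check against blood drawn just before holding.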